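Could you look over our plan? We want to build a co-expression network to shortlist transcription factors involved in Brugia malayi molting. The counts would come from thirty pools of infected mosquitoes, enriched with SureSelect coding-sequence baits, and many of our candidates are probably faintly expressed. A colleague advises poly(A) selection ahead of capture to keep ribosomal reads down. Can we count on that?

Yes. In this system it nearly eliminates the rRNA that comes through capture. Skipping it takes around two to six times more reads for matching coding counts, and can lose the faint genes your network needs.

Outcomes aren't the same in every lab, so run shallow captures of selected and unselected RNA from your lightest infection. Align against both genomes at once, keeping multimappers, and count coding reads outside rRNA-overlapping genes. Unless the unselected aliquot covers your candidates at a depth you can afford, take the higher yield from selection as your go-ahead for all thirty pools.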